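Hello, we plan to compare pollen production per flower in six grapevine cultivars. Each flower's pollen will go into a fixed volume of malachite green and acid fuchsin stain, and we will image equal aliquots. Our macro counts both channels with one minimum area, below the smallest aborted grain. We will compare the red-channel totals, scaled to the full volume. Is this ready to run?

A permissive size rule always makes me ask what else could pass it, because software that recognises only outlines will count unrelated objects as targets. With this stain there is a known candidate. Some cultivars have small fuchsin-positive blobs on their viable grains, probably expelled cytoplasm. These add to the green count and not the red, so a shared low minimum exaggerates percentage viability.

To mislead you, though, they must enter the number you use. Your cultivars may well have blobs, and your macro may count them in green, but pollen production comes entirely from red. Its low minimum is just what you need to include aborted grains. Run the macro as it stands, scale the red totals by volume, and compare the cultivars.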